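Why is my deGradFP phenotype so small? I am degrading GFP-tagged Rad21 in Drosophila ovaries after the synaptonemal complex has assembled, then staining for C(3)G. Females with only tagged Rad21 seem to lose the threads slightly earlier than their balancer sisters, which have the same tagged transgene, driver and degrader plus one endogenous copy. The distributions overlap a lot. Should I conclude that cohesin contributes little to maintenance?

Degrading one allele's product inside an assembled complex can destabilize it, even when the gene is haplosufficient. Your balancer sisters put tagged Rad21 onto their chromosomes and then lose it, so they probably disassemble early as well. Using them as zero could cost you roughly half the shift.

Collect females with only tagged Rad21 that lack the driver or degrader, using a parallel cross if necessary. These are your negative controls. Plot the balancer sisters as a partial-loss group, and give them their own uninduced counterparts. Not every lab finds an intermediate phenotype, and that comparison checks whether you have one.

Stage chambers by size in equatorial sections. Record when C(3)G becomes nucleoplasmic with only dots on chromatin, since centromeric patches persist. Use about 30 ovarioles per genotype and a Mann-Whitney test against each matched control, because shifts may be under one stage.

Before drawing conclusions, verify normal initial assembly, and confirm that uninduced null/+ females and degrader-expressing females with untagged Rad21 match your negative controls.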